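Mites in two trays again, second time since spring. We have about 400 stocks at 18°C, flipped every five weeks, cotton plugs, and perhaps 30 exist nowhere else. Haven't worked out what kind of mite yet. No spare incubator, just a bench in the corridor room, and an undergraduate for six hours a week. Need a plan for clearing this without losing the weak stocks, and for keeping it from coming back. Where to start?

Start today by securing the 30 unique stocks and moving the two infested trays to the corridor bench, standing over soapy water. Keep uninfested unique stocks in a separate box well away from them, make duplicates, and keep old vials until the new ones have larvae.

Then put some mites under the scope. Slow, pale ones with long hairs are probably food or mould mites. Small brownish ones riding on flies suggest Histiostoma, which travels with every flip. Fast, long-legged ones are often predators eating other mites. Rapid transfer is the main cure regardless.

- In week one, inspect everything, looking around the pupae in the oldest vials. Wash the trays and incubator, then wipe with 70% ethanol. Freeze discards at -20°C for at least 48 hours, and reorder infested stocks that are replaceable.
- For infested keepers, pick 10 to 20 visibly clean adults, transfer them every two or three days for three rounds, and raise the stock from the last vial. Clean the pad and brush between stocks. Release them after two clean generations.
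- For weak stocks, transfer less often, onto freshly yeasted food at 22 to 25°C. If adults are scarce, rinse pupae, brush them clean under the scope and move them to fresh vials.
- Replace the cotton with dense cellulose acetate plugs as you flip, since mites get through loose cotton.

The likeliest reason they return is that five-week-old cultures let a few survivors multiply. Flip every three weeks for two or three rounds, then every four, and discard old vials promptly. Quarantine all incoming flies for two generations, and hunt for forgotten bottles.

Give the undergraduate the clean collection, as 100 to 135 flips and checks a week should fit six hours. Handle the quarantine yourself, last thing in the day. Once the unique stocks are clean, send copies to a friendly lab.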